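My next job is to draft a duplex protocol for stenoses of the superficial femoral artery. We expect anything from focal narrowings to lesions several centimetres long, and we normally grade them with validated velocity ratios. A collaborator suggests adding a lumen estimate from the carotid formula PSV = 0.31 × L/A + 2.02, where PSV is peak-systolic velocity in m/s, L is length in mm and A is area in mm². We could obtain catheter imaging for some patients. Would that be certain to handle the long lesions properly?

No, I can't count on it. The concern behind it is that velocity alone may make a long lesion look too tight, because longer de novo carotid stenoses of at least 50% can read slightly faster. Even there, results differ between labs, length isn't a proven cause, and better grading isn't established. In the femoral artery, I should treat this as a possibility to test.

The coefficients come from one scanner and a different vessel. Rearranging gives A = 0.31 × L/(PSV − 2.02), which is meaningless at or below 2.02 m/s and unstable just above it. A falsely generous lumen could keep someone from needed treatment.

I need our own independently imaged cases, perhaps 200–300 lesions, with total length and properly measured minimal area. I'll regress log PSV on log area and log length, looking for a clearly positive length coefficient. Any local correction must also outperform our current grading in held-out patients, and duplex lengths must agree with angiography. Until then, I'll record length, keep our femoral criteria and send borderline cases for other imaging.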